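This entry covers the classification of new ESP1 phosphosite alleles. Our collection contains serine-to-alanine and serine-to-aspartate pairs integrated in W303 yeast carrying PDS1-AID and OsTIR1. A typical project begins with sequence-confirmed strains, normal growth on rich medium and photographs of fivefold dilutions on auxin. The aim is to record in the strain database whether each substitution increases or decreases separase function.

The customary approach treats auxin plates as a securin knockout and scores sicker strains as defective. However, incomplete depletion can leave separase overactive, which inverts the scoring.

1. Measure Pds1 after G1 release into auxin, because a remnant may still activate separase.
2. Spot each pair beside wild type at 25°C, with and without 500 µM indole-3-acetic acid. Titrate to poor but detectable control growth so that shifts either way are visible.
3. Always include the parent carrying centromeric ESP1 and the parent carrying empty vector, since they establish direction. Continue only if extra ESP1 impairs growth.
4. Record suppressors as less active and enhancers as more active, because excess activity is now known to limit growth.
5. Confirm by adding each allele on a plasmid. Activities combine, so weak copies should harm less than wild type, and hyperactive copies more.
6. Do not assign direction from pds1Δ crosses, because either class can be synthetically sick.
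7. Note the temperature and degron used, since the assay is poorly tested across conditions. Make no claim about catalytic rate.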